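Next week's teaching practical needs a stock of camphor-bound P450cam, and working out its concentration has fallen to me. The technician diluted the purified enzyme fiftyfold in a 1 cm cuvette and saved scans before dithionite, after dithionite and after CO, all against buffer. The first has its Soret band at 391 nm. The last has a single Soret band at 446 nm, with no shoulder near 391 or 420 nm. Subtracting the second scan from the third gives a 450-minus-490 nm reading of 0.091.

Before using the standard coefficient, I want to know whether all the enzyme reached the ferrous CO form. That assumption fails with a protein such as CYP11B1, which dithionite only partly reduces even when it is saturated with substrate. There, a ferric band persists near 392 nm in the absolute spectrum and the difference assay comes out low. I would then need Cymal-5 in place of substrate, or a 393 nm reading of unreduced, substrate-saturated protein.

These scans were taken against buffer, so any unreduced enzyme would be visible. The starting ferric band has gone, leaving only the CO complex, and there is no sign of P420. This sample converted fully, and the ordinary calculation applies.

The stock concentration is (ΔA450 − ΔA490) × dilution / 0.091, which here is 0.091 × 50 / 0.091 = 50 µM. I have no reason to add detergent or run a second assay. I'll write 50 µM on the tube and work out the students' dilutions from that.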